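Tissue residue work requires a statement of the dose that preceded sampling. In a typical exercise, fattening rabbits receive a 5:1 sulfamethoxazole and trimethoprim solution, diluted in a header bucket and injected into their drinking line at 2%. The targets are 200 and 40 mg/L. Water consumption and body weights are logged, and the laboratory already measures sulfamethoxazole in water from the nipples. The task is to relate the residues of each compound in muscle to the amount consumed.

Each compound must be measured separately at the nipple. Scaling from sulfamethoxazole assumes that the mixture keeps its proportions, yet the bucket must hold fifty times the drinking concentration, or 2 g/L of poorly soluble trimethoprim. Less than a tenth may arrive while the sulfonamide passes almost intact. This can happen before any sediment shows, even with an organic diluent. Low residues would then be attributed to a dose the rabbits never drank.

Collect stock and water from several nipples before each refill and roughly 1, 4, 8 and 12 hours later. Assay both compounds and divide by their targets. An early deficit in both suggests that the line is filling, while a lasting deficit in one indicates selective loss. Then calculate, for each compound:

Daily dose (mg/kg) = Σ [nipple concentration (mg/L) × interval intake (L/kg)].

An unmeasured compound is reported as "not determined", with a footnote warning that its nominal dose may far exceed delivery. Losses are poorly documented across formulations and plumbing, so no standard correction applies. Where recovery is low, dilute the stock, raise the pump fraction and measure again.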